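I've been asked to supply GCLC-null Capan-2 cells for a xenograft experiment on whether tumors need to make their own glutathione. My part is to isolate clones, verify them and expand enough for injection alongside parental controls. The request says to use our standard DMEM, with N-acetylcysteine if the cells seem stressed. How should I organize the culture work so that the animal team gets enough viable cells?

What catches my eye is the weeks these cells must spend in dishes before reaching a mouse. GCLC knockouts can form tumors, but in unsupplemented culture most die within three to four days. N-acetylcysteine doesn't save them, and neither does vitamin E. About half of the death depends on caspases, with no detectable contribution from ferroptosis.

So I'll sort single cells 24 hours after transfection into DMEM with 7.5% FBS, fresh 3 mM reduced glutathione and 100 µM β-mercaptoethanol. I need both additives, since glutathione alone gives almost no colonies. Immunoblotting and sequencing will identify the knockouts.

Labs don't all get the same results here, so during expansion I'll compare spare wells given nothing, both additives or 10 µM vitamin E, reading propidium iodide at 72–96 hours. I'll include an xCT knockout to prove the vitamin is active. I expect it to protect only that control. With that result, I'll keep my clones on both additives until harvest and book a later injection date to allow for their slower growth.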